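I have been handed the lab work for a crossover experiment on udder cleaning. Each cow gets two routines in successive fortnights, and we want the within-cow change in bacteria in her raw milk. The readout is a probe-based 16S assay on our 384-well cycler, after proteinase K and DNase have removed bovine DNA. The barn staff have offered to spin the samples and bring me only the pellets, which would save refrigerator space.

I need EDTA in those tubes before anyone spins them. Otherwise I will receive casein clots, and briefly chelating them here could leave me nearly two cycles late, with perhaps a third of the signal. Having enough EDTA by calculation will not make the orders interchangeable. I will supply tubes holding 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, each for 45 mL milk, throughout both periods. Since the benefit is not widely confirmed, I will first check both orders on replicate portions of one milking.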